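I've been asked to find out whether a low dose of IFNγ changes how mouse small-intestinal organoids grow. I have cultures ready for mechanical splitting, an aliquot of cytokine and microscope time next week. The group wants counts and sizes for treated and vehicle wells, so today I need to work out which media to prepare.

My first thought is to put IFNγ in the plating medium, but those fragments will be freshly torn. Even 0.25 ng/mL reduces establishment at that stage, and I'd misread the missing organoids as poor growth. Vehicle wouldn't account for it, because the harm needs both injury and cytokine.

So I need plain medium first. Ninety minutes of recovery is enough at that dose, and I'll give every well 24 hours, count, then treat. I also need plain medium four days later, since five days of exposure can deplete stem cells.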